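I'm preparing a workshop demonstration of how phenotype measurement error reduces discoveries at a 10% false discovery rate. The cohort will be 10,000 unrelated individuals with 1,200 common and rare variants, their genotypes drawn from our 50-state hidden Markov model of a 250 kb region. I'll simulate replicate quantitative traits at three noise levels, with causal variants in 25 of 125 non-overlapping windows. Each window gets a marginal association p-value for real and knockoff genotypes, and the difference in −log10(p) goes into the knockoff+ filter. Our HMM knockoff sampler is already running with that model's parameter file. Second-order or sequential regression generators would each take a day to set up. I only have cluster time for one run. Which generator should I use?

The genotypes will be drawn from a known hidden Markov model, and the running sampler uses that model's own parameter file. Knockoff validity depends on getting the genotype distribution right, so that match is the most important fact here.

Rare variants are the obvious worry. An HMM fitted to real haplotypes compresses them into a limited number of states, which can capture common variation well while missing the linkage of rare alleles. The resulting knockoffs can then inflate false discoveries. In this simulation, however, the fifty states are the truth. Rare alleles have no structure beyond what the model gives them, and there is no estimation error, relatedness or outside ancestry to accommodate.

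Marginal testing could also look troublesome, because a null window in a 250 kb region may be associated with the trait through a causal neighbour. An exact knockoff preserves that correlation with the neighbour, so the real and knockoff versions are equally likely to win. The windows do not overlap, and swapping one with its knockoff reverses only its own difference in log p-values. That is the symmetry the filter needs. Adding independent phenotype noise leaves it intact.

Power is less certain. Tight linkage can make knockoffs resemble the originals, and knockoff+ at 10% needs at least ten selections before it reports any. With 25 causal windows, discoveries could fall abruptly to zero as noise increases. Averaging over replicates should smooth that, and the remaining risk is mainly a matter of choosing effect sizes. A second-order generator matches only means and covariances, a poor description of sparse genotypes, while sequential regression would approximate a distribution already available exactly. Neither earns a day of setup.

I would use the existing HMM sampler. Before submitting, I would run a few traits locally at the lowest noise level to confirm that the effect sizes give comfortably more than ten discoveries, leaving room for a visible decline. I am very sure of the generator choice, and less sure how evenly the three noise levels will separate.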